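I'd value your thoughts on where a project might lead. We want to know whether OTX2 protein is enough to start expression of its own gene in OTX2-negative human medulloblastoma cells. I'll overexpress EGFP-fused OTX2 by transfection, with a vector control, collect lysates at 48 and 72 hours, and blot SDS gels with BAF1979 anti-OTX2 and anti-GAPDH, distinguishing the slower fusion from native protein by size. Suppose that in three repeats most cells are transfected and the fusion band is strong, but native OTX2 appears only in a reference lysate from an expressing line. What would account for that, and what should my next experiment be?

I start by asking what separates your transfected cells from the reference line, given that both now contain OTX2 protein. The reference has an open, active OTX2 locus and the partner factors that sustain it. Your negative cells may have methylated DNA, closed enhancers or missing partners. A protein that helps maintain its own transcription need not be able to start it from that state.

The protein also differs, since yours carries EGFP, and a strong band shows abundance without showing activity. The vector control doesn't cancel that difference. Still, the tag would have to remove nearly all function to defeat strong overexpression in most cells, and homeodomain proteins commonly tolerate terminal fluorescent tags. If the fluorescence is nuclear, I'd rank an inactive fusion well below an unresponsive locus.

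Then I wonder about sensitivity. The reference confirms that the antibody detects native OTX2, and an extra 27 kDa or so separates the fusion well, but expressing lines can make a great deal of protein. I could therefore miss a trace of induction. Substantial activation across most cells should nevertheless be visible by 72 hours.

So I'd read the result as showing that OTX2 alone is insufficient to start appreciable expression of its own gene in these cells over three days, most likely because the locus is epigenetically silenced, with missing cofactors the runner-up. Next I'd compare promoter methylation and chromatin accessibility between the negative and expressing lines, confirming along the way that the locus is intact. I'd then treat the negative cells with decitabine, with or without an HDAC inhibitor, alongside either vector or OTX2, and measure endogenous transcript using UTR primers absent from your construct. An untagged OTX2 arm would cheaply cover the tag question. Induction by drug alone would support silencing, while a further rise with OTX2 would suggest that it can reinforce its own expression once the locus is open.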